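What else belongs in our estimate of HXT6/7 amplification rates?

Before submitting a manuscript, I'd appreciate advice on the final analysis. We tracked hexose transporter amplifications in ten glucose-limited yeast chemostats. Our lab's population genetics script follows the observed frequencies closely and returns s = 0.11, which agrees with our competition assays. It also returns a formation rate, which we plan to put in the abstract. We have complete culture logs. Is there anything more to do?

Find out what the script simulates. If it is Wright–Fisher, your headline rate is probably about three- to fivefold high, and its 95% region may well exclude the truth, even with effective population size matched. Your checks can't detect this. An inflated rate shifts the sweep into place while leaving s correct.

Refit with the vessel's own dynamics. For the ancestor, amplified cells and other adaptive mutants, use:

gᵢ = rᵢS/(S + k)

dxᵢ/dt = xᵢ(gᵢ − D)

dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y

Here g is growth rate, r its maximum, x cell density, S and S₀ vessel and feed glucose, k the half-saturation constant, D dilution rate and Y yield. Sample divisions, washouts and mutations as Poisson events, starting from your inoculum. Convert using s = ln(2) × (r_variant/r_ancestor − 1) and a generation time of ln(2)/D. Train a spline-flow posterior estimator on 10,000–100,000 simulations and analyse replicates individually.

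Also run your old script on simulated cultures with known rates. That measures your own bias, which matters because few configurations have been examined. Publish the chemostat estimate, noting that it depends on the model.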